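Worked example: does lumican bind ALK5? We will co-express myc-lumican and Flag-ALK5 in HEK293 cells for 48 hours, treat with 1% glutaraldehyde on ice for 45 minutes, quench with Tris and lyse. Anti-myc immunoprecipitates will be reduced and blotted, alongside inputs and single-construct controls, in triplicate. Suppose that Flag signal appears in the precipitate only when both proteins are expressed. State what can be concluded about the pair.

I'll start with what could put Flag in that precipitate. The single-construct controls address ALK5 sticking to the beads or antibody, and anti-Flag recognising something in the lumican preparation. They don't tell me how ALK5 became attached to lumican.

Glutaraldehyde is meant to preserve existing complexes, but it also enters cells, forms oligomers and joins neighbouring amines indiscriminately. Would that be extensive enough to matter? At 1%, roughly 100 mM, for 45 minutes, I am effectively fixing the cells, even on ice. Both proteins are overexpressed and pass through the same ER and Golgi, and secreted lumican can also sit at the cell surface. They have ample opportunity to be caught in one network without binding each other. That would give Flag signal only on co-expression, exactly as supposed.

The later steps don't rescue this. Tris stops further reaction but leaves existing links, and reduction breaks disulfides without undoing glutaraldehyde cross-links. I would expect much of the material to be lost with the insoluble debris, and linked ALK5 to run as a smear or remain near the well. A band at its ordinary size would represent ALK5 that was not covalently attached to lumican, and would need its own explanation. Both tags also contain lysine, so modification could weaken capture and detection, although that wouldn't create the positive result.

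I can therefore conclude only that the two overexpressed proteins are recovered together after heavy fixation. This doesn't establish specific or direct binding, though they may still bind. I would repeat without cross-linker, or with a brief, titrated treatment using cleavable, membrane-impermeant DTSSP, and include an unrelated Flag-tagged receptor and an unrelated secreted myc-tagged protein at matched levels. To claim direct binding, I would want saturable, competable binding between purified lumican and the ALK5 ectodomain.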